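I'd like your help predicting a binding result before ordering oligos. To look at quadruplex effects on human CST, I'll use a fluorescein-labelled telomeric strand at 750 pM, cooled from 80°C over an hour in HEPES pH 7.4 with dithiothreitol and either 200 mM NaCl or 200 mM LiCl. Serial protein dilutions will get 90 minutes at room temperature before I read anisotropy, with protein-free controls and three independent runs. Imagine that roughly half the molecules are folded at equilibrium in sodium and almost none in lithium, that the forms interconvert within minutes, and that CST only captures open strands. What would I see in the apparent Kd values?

Because folding reverses within minutes, 90 minutes should allow CST to pull the folded population into the bound state. Folding then acts as a competing equilibrium, and the apparent Kd equals the open-strand Kd multiplied by (1 + [folded]/[open]). That factor is about 2 in sodium and about 1 in lithium.

This assumes that CST binds an open strand similarly in both salts. Could the cation itself change the affinity? Lithium associates somewhat differently with phosphates and carboxylates, so a modest effect is possible. However, both buffers have the same ionic strength and anion, and CST recognises single-stranded DNA largely through base contacts, with no specific monovalent cation requirement to expect. I would keep the twofold prediction. Since you are ordering oligos anyway, a G-rich variant that binds CST but cannot fold would let you measure any small salt contribution.

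Fit the data with the quadratic binding equation if the Kd is in the low nanomolar range or below, since 750 pM probe will then deplete free protein appreciably. Let each curve have its own baseline, because folding can alter the free probe's anisotropy.

You should see both titrations reach full binding, with the sodium curve shifted to higher protein concentrations. The apparent Kd should be roughly twice as high in NaCl as in LiCl, with the lithium value approximating the true affinity for the open strand.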